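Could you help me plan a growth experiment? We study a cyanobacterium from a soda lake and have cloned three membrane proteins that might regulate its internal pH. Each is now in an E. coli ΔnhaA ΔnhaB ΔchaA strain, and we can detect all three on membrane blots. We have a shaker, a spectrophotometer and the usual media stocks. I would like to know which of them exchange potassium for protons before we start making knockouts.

Test for rescue at pH 8.0 in broth with no added KCl, and score it after 24 hours.

It seems natural to supply plenty of the substrate, but the customary 87 mM KCl helps this host withstand alkali, so even the empty vector grows at pH 8.0. Raising the pH to 8.5 removes that background at the risk of losing true antiporters. Tryptone and yeast extract already provide enough potassium for rescue.

1. For each litre, dissolve 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid (100 mM). Bring it to a final pH of 8.0 with Tris base, and make a second batch at pH 7.0. Keep KCl, NaCl, KOH and NaOH out of both.
2. Alongside your candidates, run the empty vector, an established K⁺/H⁺ antiporter and one that carries only Na⁺ and Li⁺. That last strain tells you whether stray sodium could account for growth.
3. Grow starters in the pH 7.0 broth to an OD600 of 1.0, then dilute them 1:100 into both media.
4. Incubate at 37 °C and measure OD600 at 24 hours. Rescue can start slowly, so the next morning may be too soon.
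5. Check that all strains grew at pH 7.0 and that, among the controls, only the K⁺/H⁺ antiporter grew at 8.0. If not, try small pH steps from 7.5 to 8.5 and take the mildest that separates them, since trace cations differ between batches.
6. Repeat any negative candidate with 87 mM KCl, comparing it with the empty vector, in case its potassium affinity is low.
7. Confirm positives by acridine orange dequenching in everted vesicles, using sodium-free KCl.

Support for these conditions is limited and comes from halophile proteins, so let your controls and the vesicles establish whether they suit yours.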